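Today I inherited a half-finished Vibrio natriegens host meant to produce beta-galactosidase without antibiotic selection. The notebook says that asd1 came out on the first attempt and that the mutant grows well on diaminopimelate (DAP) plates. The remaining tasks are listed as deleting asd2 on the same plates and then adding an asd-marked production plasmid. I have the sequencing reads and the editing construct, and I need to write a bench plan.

What catches my eye is that asd2 is the last working copy, and the host is V. natriegens. Healthy growth on those plates tells me nothing about rescue, because Asd2 is still supplying DAP internally. Once it goes, the cells would need outside DAP to build their walls, and this species does not seem able to use it. Poor import is the suspected reason. I would expect only unedited survivors, even with richer plates or a different editing method. The plasmid therefore has to go in first.

1. I'll check the genome and reads to confirm that asd1 is gone and that asd2 provides the only remaining activity.
2. I'll put asd1 under a constitutive promoter on the production plasmid. It supports growth alone and encodes the more active enzyme. The origin and temporary marker must be compatible with the editing plasmid.
3. I'll make sure this construct contains neither the guide target nor the deletion's homology arms, then transform the single mutant and verify it.
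4. Only then will I delete asd2, on ordinary salt-supplemented medium with selection for both plasmids. I shouldn't need DAP.
5. In parallel, I'll edit an empty-vector strain on 0.25 g/L DAP. If only the complemented strain yields deletions, that points to failed feeding, since the editing evidently works.
6. I'll identify mutants by PCR from outside the arms, sequence them, and confirm that no chromosomal copy remains. Patching for DAP dependence would miss every complemented mutant.
7. I'll cure the editing plasmid, drop antibiotics, and follow retention for as many generations as a fermentation takes.

The evidence is thin: it concerns one background, uptake is unmeasured, and I am borrowing the usual strategy for essential genes. If anyone wants a plasmid-free host, I'll first shut off a tightly regulated complementing copy in the mutant and compare growth across DAP concentrations, with lysine, threonine and methionine present.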